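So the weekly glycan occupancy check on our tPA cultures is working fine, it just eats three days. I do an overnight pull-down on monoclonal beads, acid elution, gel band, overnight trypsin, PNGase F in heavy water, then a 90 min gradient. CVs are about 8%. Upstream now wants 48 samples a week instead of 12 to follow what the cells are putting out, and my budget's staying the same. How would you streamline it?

I'd drop the pull-down and gel, digest the supernatant directly in a 96-well plate, and run a short targeted method. Producer cultures usually contain enough tPA for this. It also suits upstream's question better, because a monoclonal can favour certain glycoforms, and an 8% CV wouldn't reveal that bias.

Take clarified medium containing 1 to 5 µg of tPA, then denature, reduce and alkylate thoroughly, since it is rich in disulfides. Clean up by SP3, which is cheap and removes most Pluronic, and digest with trypsin at 1:20 to total protein for 2 to 3 hours at 37 °C. Heat at 95 °C for 10 minutes and add a trypsin inhibitor such as AEBSF, because residual activity puts oxygen-18 into peptide C-termini. Dry completely, then give PNGase F 1 to 2 hours in 20 µL of buffered heavy water.

Run a 15 to 20 minute PRM or MRM method for the unmodified and labelled deamidated peptides at each site, especially the variable Asn184, plus two ordinary tPA peptides for titre. That makes 48 samples one day of preparation and about 20 instrument hours, close to your current usage. Include a pooled QC and a control without PNGase F on each plate. Savings on antibody and gels should help cover the extra enzyme.

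Before switching, run 12 samples both ways, spanning early and late cultures. If they disagree consistently, analyse the pull-down's unbound fraction and eluate by the direct method. Different occupancy in the two points to antibody selection, in which case tell upstream that the baseline will move.

If titres are too low, concentrate on a 10 kDa filter plate first. If serum makes capture unavoidable, use a 1 to 2 hour magnetic bead pull-down with on-bead digestion, and confirm that it removes nearly all the tPA.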